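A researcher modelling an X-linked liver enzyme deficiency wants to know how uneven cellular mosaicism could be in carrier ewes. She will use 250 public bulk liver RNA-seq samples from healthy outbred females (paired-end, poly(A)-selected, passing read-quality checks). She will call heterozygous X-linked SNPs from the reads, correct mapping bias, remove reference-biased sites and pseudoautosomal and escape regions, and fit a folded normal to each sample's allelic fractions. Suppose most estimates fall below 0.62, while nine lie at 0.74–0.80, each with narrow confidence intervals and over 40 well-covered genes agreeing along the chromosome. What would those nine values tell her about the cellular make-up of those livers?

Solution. An allelic fraction of 0.77 translates into 77 percent of cells using the same X only if the RNA comes from one genotype and the cells contribute comparably. Such skew is biologically possible, through chance among a small number of embryonic founders or later selection. The task is to see what else could produce it.

Mapping artefacts and local regulatory variants are poor explanations. Biased sites have been removed, and independent variants would hardly push more than 40 genes to the same value. Cell composition is also insufficient. Liver contains blood, endothelial and immune cells, but hepatocytes supply most of its messenger RNA, so even a clonal leukocyte population should not move a healthy sample that far. Calling SNPs from RNA does lose almost completely skewed animals, whose sites look homozygous, but that truncates the distribution without creating these nine values.

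The assumption still untested is that each public sample represents one ewe. Deposited libraries can be pools or accidental mixtures, and read-quality checks detect neither. If two animals with balanced inactivation contribute equally, a site heterozygous in one and homozygous in the other gives an allelic fraction of 0.75. Such sites would generally be the majority of those called heterozygous, and they would occur all along the X. Deep coverage could then give narrow intervals and broad agreement among genes without any skew. A separate cluster at 0.74–0.80 is suspicious for exactly this reason, since chance inactivation should produce a tail that thins gradually beyond 0.62.

Autosomes distinguish the explanations. Skewed X inactivation leaves their allelic fractions centred on one half, whereas mixed genotypes displace them too.

As they stand, the nine values do not establish uneven mosaicism, and mixed-animal RNA is a serious risk, though unproven. She should run the same fit on autosomal SNPs in those nine, using the remaining samples as the baseline, and admit to her carrier model only those whose autosomes are balanced.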